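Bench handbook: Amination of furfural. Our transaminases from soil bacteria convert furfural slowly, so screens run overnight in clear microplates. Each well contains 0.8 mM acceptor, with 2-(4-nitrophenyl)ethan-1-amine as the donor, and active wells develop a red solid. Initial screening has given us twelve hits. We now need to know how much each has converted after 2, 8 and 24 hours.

Shake the plate upside down on clear adhesive film, and read through that same film throughout.

1. Seal tightly with optically clear PCR film and read a baseline to record the background.
2. Incubate inverted, with liquid touching the adhesive. The solid collects there as a transparent layer, whereas upright wells give an opaque, semi-quantitative suspension.
3. Turn upright, read at 440 nm, and invert again. Never change the film, since that discards accumulated signal.
4. Convert readings using identically handled, fully reacted 0.1–1.0 mM pyruvate standards, which cover the quantitative range.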